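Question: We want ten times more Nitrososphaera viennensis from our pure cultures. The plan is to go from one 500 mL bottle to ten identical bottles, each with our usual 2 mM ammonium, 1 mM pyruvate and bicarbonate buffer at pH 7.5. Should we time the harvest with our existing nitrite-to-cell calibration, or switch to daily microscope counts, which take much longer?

Best answer: Asking for more biomass raises the question of whether every supply keeps up. If fuel outstrips a supporting ingredient, growth can stop while fuel consumption goes on.

In this organism, that happens when ammonium is raised without pyruvate, probably because pyruvate is spent scavenging peroxide. Cells then plateau as nitrite accumulates, and a nitrite calibration overestimates them.

But that requires more ammonium per mole of pyruvate, and you aren't changing the proportion. Ten identical bottles contain ten times as much of both. Each still has one mole of pyruvate per two of ammonium, which meets the working ratio, and each matches the conditions of your calibration. Use nitrite, harvest at your usual value and pool the bottles.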